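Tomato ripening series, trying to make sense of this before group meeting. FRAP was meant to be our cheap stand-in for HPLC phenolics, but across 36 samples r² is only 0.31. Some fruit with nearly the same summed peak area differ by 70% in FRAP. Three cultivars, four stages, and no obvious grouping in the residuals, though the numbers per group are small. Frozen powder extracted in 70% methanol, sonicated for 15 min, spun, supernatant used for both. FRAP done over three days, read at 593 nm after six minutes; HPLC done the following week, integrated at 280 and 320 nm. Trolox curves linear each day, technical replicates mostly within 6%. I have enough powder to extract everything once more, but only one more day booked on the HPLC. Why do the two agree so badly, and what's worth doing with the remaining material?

My best bet is ascorbate, which reacts strongly in FRAP but is largely missed at 280 and 320 nm. Summed areas also mislead, since naringenin chalcone and chlorogenic acid differ in both UV response and reducing power. Extract ageing may add scatter.

1. Re-extract a few mismatched pairs cold, and run FRAP immediately with and without ascorbate oxidase, first diluting into buffer near pH 6. Include an ascorbate control.
2. Meanwhile, regress existing FRAP values against individual major peaks.
3. Extract the rest just before your HPLC day, and run both FRAP treatments that day. Inject the worst outliers first, with rutin and chlorogenic acid standards.

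If removing ascorbate restores agreement, use the corrected assay. Otherwise, report FRAP as reducing capacity only, and use Ellman's reagent to see whether the high outliers are richer in thiols. Glutathione barely responds in FRAP alone but can inflate the phenolic signal, though your extracts may contain too little to matter.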